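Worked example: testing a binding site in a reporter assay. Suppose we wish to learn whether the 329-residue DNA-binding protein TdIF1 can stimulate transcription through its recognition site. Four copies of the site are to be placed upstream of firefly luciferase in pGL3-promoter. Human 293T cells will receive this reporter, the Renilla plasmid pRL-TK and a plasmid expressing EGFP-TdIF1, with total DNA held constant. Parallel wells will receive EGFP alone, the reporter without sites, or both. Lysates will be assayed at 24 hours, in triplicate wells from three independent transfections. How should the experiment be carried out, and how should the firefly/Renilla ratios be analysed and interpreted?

Let's follow a cell. It takes up the plasmids over several hours, makes EGFP-TdIF1, imports it into the nucleus and accumulates luciferase. At 24 hours it should still be expressing well, and prompt lysis preserves that record.

Could the bulky tag mislead us? EGFP folds independently and has no activation domain, so it is unlikely to create site-dependent stimulation. It could hinder TdIF1, which would mainly matter for a negative result. The cell might also change Renilla expression in response to TdIF1, but that should affect both reporters alike and cancel when we compare them.

So we transfect all four combinations using equal plasmid amounts, confirm nuclear fluorescence, lyse at 24 hours and read firefly then Renilla within the linear range. We subtract background, calculate each well's ratio and average the triplicates. For each reporter, we divide the EGFP-TdIF1 ratio by the EGFP ratio, then compare these fold changes on a log scale across the three transfections. Greater stimulation with the sites, say fourfold versus 1.2-fold, supports activation through the recognition site. Equal stimulation indicates a site-independent effect, and no stimulation would justify trying untagged TdIF1.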